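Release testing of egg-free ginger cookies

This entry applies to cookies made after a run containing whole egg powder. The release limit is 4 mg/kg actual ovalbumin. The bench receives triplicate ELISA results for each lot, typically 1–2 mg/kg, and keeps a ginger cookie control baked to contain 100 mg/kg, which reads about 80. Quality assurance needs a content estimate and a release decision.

1. Do not apply the control's 80% recovery. At a few mg/kg, recovery may be only about 40%, so you could report half the true content despite close replicates. That figure rests on limited evidence, so measure ours.
2. Divide the reading by the limit. A reading of 1.8 fails below 45% recovery, which is plausible, so hold the lot.
3. Bake a blank and references at 2, 4, 8 and 20 mg/kg, because recovery must be known around the limit. Add egg to the dough as a diluted premix for even distribution.
4. Calculate true content as ovalbumin added divided by finished mass, since baking removes water.
5. Extract each level several times with the samples, so that conditions match.
6. Unless recovery is demonstrably flat, interpolate between the two references whose readings enclose the sample's. Take the fraction of the way the sample lies between their readings, and go that far between their true contents. Never extrapolate below the lowest, where recovery is unknown.
7. Check the curve with a separately prepared 4 mg/kg reference to catch preparation errors. Release only lots reading below it by more than the measurement uncertainty.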